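An anatomist who traces cortical neurons projecting to lower brain regions may assume that all unlabelled neurons project within the forebrain. Small injections, however, miss the earliest-born group, and misfiling it can invert the apparent order of birth. A class defined by exclusion collects whatever the method overlooks.

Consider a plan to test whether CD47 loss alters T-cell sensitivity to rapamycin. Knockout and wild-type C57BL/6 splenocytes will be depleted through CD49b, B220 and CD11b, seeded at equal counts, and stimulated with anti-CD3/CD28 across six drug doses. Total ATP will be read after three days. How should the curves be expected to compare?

Here "unbound" stands for "T cell", just as "untraced" stood for a neuronal class. The overlooked group consists of immature NK cells, which lack all three markers and are more plentiful in CD47-deficient spleens. Knockout wells therefore receive fewer T cells, lowering the signal. The NK cells also divide, more so in knockouts, raising it. The curves could separate either way even if the T cells are equally sensitive.

Interpretation requires staining both genotypes for viability, CD3, CD4, CD8 and NK1.1, first after isolation and then in parallel wells at harvest. CD49b cannot reveal the carryover, since the escaping cells lack it. Seed the desired T-cell number divided by the CD3+ fraction, and check any apparent shift in sensitivity by dye dilution within NK1.1-negative CD4+ and CD8+ cells.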